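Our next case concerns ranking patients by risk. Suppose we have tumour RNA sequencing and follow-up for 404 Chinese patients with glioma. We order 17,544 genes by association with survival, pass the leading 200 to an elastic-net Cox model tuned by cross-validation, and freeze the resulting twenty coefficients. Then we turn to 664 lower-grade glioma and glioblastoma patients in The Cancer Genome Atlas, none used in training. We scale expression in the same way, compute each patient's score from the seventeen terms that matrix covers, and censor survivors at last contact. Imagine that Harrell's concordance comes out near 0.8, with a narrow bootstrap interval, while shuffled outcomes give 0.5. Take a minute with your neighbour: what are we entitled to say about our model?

A concordance of 0.8 means that, in about four of five pairs whose order of death can be established, the patient with the higher score dies first. The first question is whether that figure could be optimistic. Screening 17,544 genes before cross-validation would flatter an internal estimate, but the coefficients were frozen and the 664 test outcomes played no part in choosing them. Overfitting during training cannot manufacture this external performance. The shuffled result adds only a check that the calculation behaves as expected.

The three missing genes deserve a thought, since the score tested differs from the score fitted. Their omission would matter if they carried enough independent weight to reorder many patients. Elastic net tends to retain correlated genes, and survival-associated expression in glioma is highly redundant, so the change is probably small and more likely to cost performance than add it. The omissions also followed matrix coverage rather than outcomes. Correlating the seventeen- and twenty-term scores in the training cohort would show how closely they agree, but the result holds for the seventeen-term score either way.

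Case mix affects the scope of the claim. Lower-grade gliomas and glioblastomas differ greatly in both survival and expression, so much of the concordance probably reflects grade and IDH status. That is real prognostic information, although concordance within a single subtype would probably be lower.

The model, applied with seventeen of its twenty frozen terms, can therefore be said to rank survival well in an independent, mixed-grade glioma cohort from a different population, with concordance near 0.8. This is a successful external validation of discrimination. Accurate absolute survival probabilities and added value over age, grade and IDH status are separate claims requiring their own analyses.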